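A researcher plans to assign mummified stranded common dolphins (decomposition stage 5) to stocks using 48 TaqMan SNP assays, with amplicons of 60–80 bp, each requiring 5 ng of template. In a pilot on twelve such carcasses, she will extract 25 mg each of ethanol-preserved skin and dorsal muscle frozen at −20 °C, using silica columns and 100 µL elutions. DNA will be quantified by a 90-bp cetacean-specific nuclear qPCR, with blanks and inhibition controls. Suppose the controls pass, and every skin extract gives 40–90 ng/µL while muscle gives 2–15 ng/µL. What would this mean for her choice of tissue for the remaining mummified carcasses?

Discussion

Start with how much DNA the panel consumes. Forty-eight assays at 5 ng each require 240 ng per animal. A 100 µL skin eluate contains 4,000 to 9,000 ng, so even the poorest covers the panel more than sixteen times. Muscle provides 200 to 1,500 ng, which ranges from slightly too little to about six panels. The ranges do not overlap across twelve paired carcasses.

Next consider whether those quantities represent usable template. DNA from mummified remains is fragmented and mixed with microbial DNA, which would undermine an absorbance or dye measurement. Here, however, the measurement is amplification of a cetacean nuclear target of 90 bp, longer than any of the SNP amplicons. Fragments long enough to be counted are long enough to genotype. Inhibitors such as skin melanin or decay products could also interfere, but the inhibition controls passed.

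An exposed surface might carry DNA from another animal. Human and scavenger DNA would not register in this assay, the blanks are clean, and trace transfer between dolphins could hardly supply micrograms in all twelve samples. The result also makes physical sense, because skin dries quickly on a beach, arresting enzymatic and bacterial degradation, while the underlying muscle stays moist and decomposes for longer. Epidermis also packs more nuclei into each milligram.

Finally, tissue type is confounded with storage, since skin was kept in ethanol and muscle was frozen, and equal weights may contain different amounts of water. That would matter if she wanted to isolate the cause of the difference. Her decision is between these two sample types as they are actually stored, which is exactly what the pilot compares.

She should use ethanol-preserved skin for the remaining mummified carcasses, with the same extraction. An occasional badly weathered animal may still yield poorly, but the consistency and the large surplus make this a very secure choice, and she can go ahead with genotyping without further comparison of tissues.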